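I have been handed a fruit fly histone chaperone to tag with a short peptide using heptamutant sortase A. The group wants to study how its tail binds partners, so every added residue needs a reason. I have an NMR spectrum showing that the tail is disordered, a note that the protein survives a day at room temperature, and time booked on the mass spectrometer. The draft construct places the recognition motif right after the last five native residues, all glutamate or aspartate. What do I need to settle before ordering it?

My instinct is to approve the draft, since a mobile tail should be easy to reach. But exposure does not guarantee a good substrate. An acidic cluster touching the motif can make ligation drag and leave protein unreacted, so the junction needs changing first.

I will insert one glycine ahead of the motif and retain the customary one behind it. Ten residues of glycine and serine could cut the wait from hours to roughly half an hour, but my protein is stable and its tail is what we are studying.

That choice rules out a quick incubation on ice. I will try 50 µM protein and 10 µM enzyme at room temperature, with our own peptide at its planned concentration, sampling half-hourly for four hours. From each deconvoluted spectrum I will take product area over the total for product, substrate and hydrolyzed protein, grouping adducts with their parents. The plateau sets my stopping time.

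Support for this fix is narrow, and it does not guarantee preserved function. I will also compare partner binding against the untagged chaperone.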